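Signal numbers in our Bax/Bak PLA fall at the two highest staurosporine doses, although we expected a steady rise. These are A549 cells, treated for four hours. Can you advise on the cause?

Most likely the high doses are detaching the most apoptotic cells, so you wash away those with the most signal. Check in this order:

1. Compare nuclei per field across doses. If they fall, spin the floating cells onto slides with the rest, or treat for one to two hours. Adding 20 to 50 µM zVAD-fmk is a good test and fix, since it limits detachment while Bax and Bak still activate.

2. Look for fewer, larger dots. Bax/Bak clusters in shrunken cells may merge, so take z-stacks and measure spot area and integrated intensity per cell. Clustering affects counts differently between labs, so check which measure best separates your positive and negative controls.

3. If cells are retained and area and intensity also fall, large oligomers may be masking epitopes. Try another antibody pair.

Cytochrome c staining will show independently whether the response is still rising.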